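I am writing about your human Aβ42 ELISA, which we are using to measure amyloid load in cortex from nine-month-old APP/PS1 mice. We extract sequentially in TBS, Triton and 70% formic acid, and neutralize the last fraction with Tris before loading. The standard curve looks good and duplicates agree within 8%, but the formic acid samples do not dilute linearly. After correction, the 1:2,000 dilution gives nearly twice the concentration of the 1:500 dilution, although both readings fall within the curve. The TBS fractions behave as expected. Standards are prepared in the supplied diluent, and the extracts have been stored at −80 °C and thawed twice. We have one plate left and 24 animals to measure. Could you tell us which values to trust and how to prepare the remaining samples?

The 1:2,000 value is probably closer, but neither is reliable until further dilutions agree. The likeliest cause is interference from formate, Tris or residual acidity.

1. Neutralize fresh aliquots with about 20 volumes of 1 M Tris base and confirm a pH of 7 to 8 after dilution. Use low-binding tubes and load promptly to limit reaggregation.
2. Assuming removable strips, use three for standards and a pooled extract at 1:2,000, 1:4,000, 1:8,000 and 1:16,000, in duplicate.
3. Choose the lowest dilution agreeing with the next within 20%. If none does, match the standards' formic acid and Tris content to the samples and report relative values at one dilution.
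4. Run all 24 formic acid extracts in duplicate with fresh standards, using 64 of the remaining 72 wells.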